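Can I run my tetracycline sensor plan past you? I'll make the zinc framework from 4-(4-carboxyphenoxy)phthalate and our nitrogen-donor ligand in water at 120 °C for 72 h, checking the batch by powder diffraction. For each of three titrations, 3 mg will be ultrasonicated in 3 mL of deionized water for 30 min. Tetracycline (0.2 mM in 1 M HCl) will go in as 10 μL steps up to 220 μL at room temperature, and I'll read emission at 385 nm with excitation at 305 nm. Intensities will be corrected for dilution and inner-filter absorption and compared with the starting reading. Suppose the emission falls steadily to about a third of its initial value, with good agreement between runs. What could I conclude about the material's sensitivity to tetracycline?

Emission at 385 nm most likely comes from the ligands, and depends on their protonation and on being held in the zinc framework. Anything that disturbs that environment can change the signal, and each of your additions delivers 5,000 times as much HCl as tetracycline.

Some zinc frameworks tolerate moderately acidic water, so the amount matters. The first 10 μL gives about 3.3 mM acid, nominally pH 2.5 before the solid consumes any. By 220 μL you have about 68 mM acid, near pH 1.2, with only 14 μM tetracycline. Your 3 mg of solid offers roughly 10 to 30 μmol of basic sites against 220 μmol of acid, so it could neutralize only the first few additions, and would do so by having its own ligands protonated. A zinc carboxylate framework is very likely to break down or dissolve under those conditions.

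With no tetracycline present, you could therefore see much the same steady, reproducible decline. Dilution and inner-filter corrections won't remove it, and diffraction of the fresh batch says nothing about what survives in the cuvette. Tetracycline may contribute some real quenching, but comparison with the starting reading cannot separate its share.

You could conclude only that the acidic titrant lowers the emission, with protonation and framework breakdown the likeliest cause. A quenching constant or detection limit for tetracycline would not be justified. Make the stock fresh in water, where tetracycline hydrochloride readily dissolves at 0.2 mM, and keep stock and suspension at the same near-neutral pH with a weakly coordinating buffer such as dilute HEPES, avoiding phosphate. Run a matched vehicle titration, check the final pH and repeat diffraction on the recovered solid. Titrating with 1 M HCl alone would show how much of the original fall the acid reproduces, while quenching beyond the vehicle at constant pH would support tetracycline sensing.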